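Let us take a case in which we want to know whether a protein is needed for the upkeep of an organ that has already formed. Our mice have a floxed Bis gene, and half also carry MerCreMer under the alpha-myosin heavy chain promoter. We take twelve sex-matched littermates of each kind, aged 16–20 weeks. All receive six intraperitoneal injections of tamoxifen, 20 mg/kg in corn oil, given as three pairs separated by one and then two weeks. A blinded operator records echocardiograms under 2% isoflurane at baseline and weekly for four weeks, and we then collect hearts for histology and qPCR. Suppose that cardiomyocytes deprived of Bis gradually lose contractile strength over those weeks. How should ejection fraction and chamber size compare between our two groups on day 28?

We expect the Cre-positive mice to have a lower ejection fraction and larger left ventricles. Weakened myocytes leave more blood behind after each beat, so end-systolic size rises first, and end-diastolic size follows as the heart dilates to maintain stroke volume.

We might wonder whether activated Cre could produce this picture by itself. It can injure myocardium, and our controls, which share the tamoxifen and isoflurane but lack Cre, would not reveal that. However, the injury depends on dose, and is chiefly a problem with roughly 40–80 mg/kg given on several consecutive days. The dysfunction also tends to appear within days and largely recover over the following weeks. We give only 20 mg/kg, in pairs with at least a week for recovery, so we expect any contribution to be small. Our weekly scans also help us distinguish dips after injections from a steady decline. Finally, any residual Cre effect would slightly widen the gap between the groups, so it could neither hide nor reverse the weakness we have supposed.

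Our first expectation therefore holds. The groups should be similar at baseline and then gradually separate. On day 28, we should find a reduced ejection fraction and increased end-systolic and end-diastolic dimensions in the Bis-deleted hearts, with the proportionally larger change in systole, while the Cre-negative littermates remain near their starting values.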